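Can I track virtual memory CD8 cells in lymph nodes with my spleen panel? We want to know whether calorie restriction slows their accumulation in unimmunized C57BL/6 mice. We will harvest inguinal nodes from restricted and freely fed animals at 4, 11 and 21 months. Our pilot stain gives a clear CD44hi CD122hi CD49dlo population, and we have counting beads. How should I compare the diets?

**Best answer:** Most people would count that population and trust age-matched controls to cancel any impurities. In spleen, however, the gate includes many Ly49+ CD8 regulatory T cells. These peak around 10–12 months and then decline, while Ly49− virtual memory cells keep accumulating. They also seem not to share the virtual memory requirement for T-bet. Their share therefore varies between groups, and an apparent diet effect could belong to either population.

Give anti-Ly49C/F/I/H (clone 14B11) its own channel. Select live CD3+ CD8β+ singlets, draw your existing gate, and divide it by Ly49, using naive CD8 cells as the negative reference and NK cells as the positive one. Measure the positive fraction, f, in every animal. Virtual memory frequency is the original frequency × (1 − f). Report both subsets per node, and allow extra mice at 21 months, when variation is wide.

The evidence comes from spleen and labs disagree, so validate this in your nodes first. Helios should be strongly enriched on the Ly49+ side. Foxp3 will not identify these cells.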